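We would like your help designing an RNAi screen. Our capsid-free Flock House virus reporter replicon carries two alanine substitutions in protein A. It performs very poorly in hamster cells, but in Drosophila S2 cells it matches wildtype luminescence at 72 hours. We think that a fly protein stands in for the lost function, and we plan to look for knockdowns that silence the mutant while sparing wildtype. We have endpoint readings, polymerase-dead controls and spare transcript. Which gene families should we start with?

Hold off on choosing genes until you have sequenced the replicon from the S2 cells. Your screen assumes that the RNA there is still mutant at 72 hours. That is long enough for a revertant to overtake it, even with no capsid, and you would then be hunting for a fly protein that need not exist. Neither replicates nor polymerase-dead wells would expose this.

1. Repeat the transfection, taking luminescence and RNA at 4, 12, 24, 48 and 72 hours.
2. Treat the RNA and your spare transcript with DNase. Amplify across both codons by RT-PCR, with a control lacking reverse transcriptase, and sequence the transcript and all samples with signal.
3. For every substituted base, calculate wildtype fraction = wildtype peak height / sum of peak heights. Use the traces themselves, which also show partial revertants. Sanger reads can overlook variants below about 10 to 20 percent.
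4. Confirm that replicon RNA clearly exceeds the polymerase-dead level. Otherwise, residual input could make the pool look mutant, and you should sequence the negative strand or a later harvest.

If wildtype accumulates, shelve the screen. The residues matter in fly cells too, so record reversion and withdraw the endpoint values as fitness measurements. Confirm with a newly isolated, sequenced clone, because slight wildtype contamination gives the same picture and is a particular concern if several bases must change back.

If both alanines remain, cover the replicon with overlapping amplicons to exclude compensatory mutations, and require early kinetics that match wildtype. Then compare how well wildtype amplifies in each line, as hamster cells may just be a weaker setting in which a general defect drops out of sight. If the difference survives those checks, the screen is worth designing.

I can't give you odds, because evidence on such takeovers is sparse and leaves contamination possible, but this time course will show what your cells contain. Any other mutants that are inactive in both lines need a protein stability test instead.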